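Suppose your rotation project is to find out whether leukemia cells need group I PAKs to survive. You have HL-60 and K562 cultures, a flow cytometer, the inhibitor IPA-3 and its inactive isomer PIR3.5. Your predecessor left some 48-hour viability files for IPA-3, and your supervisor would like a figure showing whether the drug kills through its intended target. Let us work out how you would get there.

A compound that leaves PAK alone can still be lethal, and how lethal depends on the cell line. In HL-60, after two days at 20 μM, expect PIR3.5 to kill most cells and IPA-3 only about a third. Subtract the control as background and you get negative killing. Nobody knows the cause, and the evidence rests on one dose in one laboratory, so check your own cultures.

That check is your first and most important job. In each line, run vehicle beside both compounds at 5, 10 and 20 μM, at your planned density and duration. Passing in K562 would tell you nothing about HL-60.

Then decide. If the isomer resembles vehicle, shared redox toxicity becomes less likely, though specificity is still unproven. If it kills substantially, report that and subtract nothing. Does it mean IPA-3 acts off-target? No, you have only learned that this control is unusable here. You need an unrelated PAK inhibitor and genetic depletion, and for HL-60 you should order them now.

Next, find out how much drug gets in. Sparse cultures can accumulate more per cell, and a seemingly resistant line may accumulate less. Hold density constant and, after one hour, read IPA-3's own fluorescence in unstained cells, exciting at 405 nm and collecting at 450 nm. Subtract the untreated mean from the treated mean and divide by diameter cubed. For viability, use propidium iodide, which leaves that channel free.

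At two hours, before dying cells lose total PAK, blot phospho-PAK2 Ser141 and phospho-cofilin Ser3 with their total proteins. Do not rely on phospho-stathmin Ser16 in these cells. Look for dephosphorylation and death at similar doses, typically half-maximal from 5 to above 20 μM.

Finally, judge any knockdown by phospho-PAK, because most of the protein can disappear while most of the active form remains. Matching dose curves are only indirect support. Your figure can credit PAK once an independent perturbation lowers its activity comparably and reproduces the death.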